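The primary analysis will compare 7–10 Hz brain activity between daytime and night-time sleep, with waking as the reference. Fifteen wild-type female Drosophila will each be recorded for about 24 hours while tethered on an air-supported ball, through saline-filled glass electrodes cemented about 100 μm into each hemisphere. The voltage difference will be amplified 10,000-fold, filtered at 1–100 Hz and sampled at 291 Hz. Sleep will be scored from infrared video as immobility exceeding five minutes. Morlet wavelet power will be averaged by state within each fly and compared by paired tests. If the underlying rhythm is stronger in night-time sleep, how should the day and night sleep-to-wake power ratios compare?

One thing to consider is whether the ball wobbles rhythmically under a motionless fly, adding power that looks specific to sleep. Cemented electrodes and differential recording should suppress much of that motion. The airflow is also the same by day and night, so any remaining artefact should add similar power to both sleep states and dilute their proportional difference. To reverse it, the artefact would need to fall within 7–10 Hz and be stronger by day by more than the neural difference, which is unlikely.

The waking reference also matters. With one pooled waking value per fly, the denominator cannot change the ordering. With separate day and night values, night waking power would need to rise proportionally as much as night sleep power to erase the difference, and nothing here suggests that. Separate references also help cancel slow changes in electrode sensitivity over 24 hours.

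You should therefore see a higher sleep-to-wake ratio at night than by day, and your filtering and sampling comfortably capture the band. The contrast will probably be smaller than the change in the rhythm itself, because band power includes background activity. Neither ratio has to exceed one, since waking can carry more broadband power than sleep.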